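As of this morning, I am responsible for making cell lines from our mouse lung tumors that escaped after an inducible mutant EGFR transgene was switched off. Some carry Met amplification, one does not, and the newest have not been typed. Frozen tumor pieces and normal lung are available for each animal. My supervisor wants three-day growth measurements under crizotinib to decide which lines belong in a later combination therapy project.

The decision that matters most is to provide HGF, Met's ligand, from the outset. I could easily assume that amplification makes it unnecessary, but these cells may have relied on stromal HGF, which serum, EGF and insulin may not replace. Deprived cultures could stall or be overrun by non-amplified cells. They could also look insensitive simply because there is no growth to inhibit.

1. I will seed digests without inducer in DMEM containing 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin.

2. The main culture gets 250 ng/mL recombinant HGF immediately, while a smaller companion goes without. Untyped tumors will be divided between the two media.

3. I will measure Met copies by qPCR in tumors and early passages, normalizing to a reference gene and normal lung. Falling values would suggest overgrowth or amplicon loss.

4. Once stocks are frozen, I will step HGF down to the least that sustains growth and amplification, since the initial dose is no proven optimum.

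5. Every line, including the non-amplified one, will spend three days in vehicle, HGF alone, 500 nM crizotinib alone, or the combination. Doublings equal log2(final count/starting count), and each drug arm is compared with vehicle at its own HGF level.

6. I will blot for phospho-Met, looking for induction by ligand and suppression by drug.

Growth that appears with HGF and disappears under crizotinib indicates ligand dependence. Similar growth everywhere indicates Met independence. Drug-sensitive growth without supplement points to constitutive or autocrine signaling. If a control does not grow, I cannot claim resistance from it.

The direct evidence is narrow, comes from mammary cells, and is not consistently matched in other laboratories. Deriving cells in HGF might itself favor dependence, so the companion cultures are my check. Lines that prove ligand-independent will go without, as HGF could reduce their sensitivity.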